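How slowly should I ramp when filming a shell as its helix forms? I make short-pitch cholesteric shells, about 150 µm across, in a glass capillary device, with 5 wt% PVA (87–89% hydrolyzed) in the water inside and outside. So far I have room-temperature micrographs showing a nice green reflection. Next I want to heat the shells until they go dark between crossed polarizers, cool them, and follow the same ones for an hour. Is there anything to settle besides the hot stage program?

Whether a cholesteric shell survives the return from the isotropic phase depends strongly on how hydrolyzed its PVA is. With 80–89% grades at 5 wt%, shells can look fine throughout heating and then burst within seconds as order returns. Your grade is popular because it is more surface-active, but here it could leave you nothing to film. Longer chains will not rescue it.

1. Measure the temperature at which your mixture starts to clear, so you know where the crossing will be.
2. Remake the shells with 5 wt% PVA that is at least 98% hydrolyzed, both inside and outside. This is the change that matters most. Either 98% at 13–23 kg/mol or 99+% at 85–124 kg/mol is suitable. Dissolve it at about 90–95 °C and let it cool before use.
3. Count the intact shells in a small sample and run your whole program, approaching clearing at about 0.3 K/min.
4. Start recording before you cool. Birefringence that rises evenly is a good sign, whereas isolated, strongly birefringent islands tend to accompany failure.
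5. Count again after every cycle. If shells burst, go to higher hydrolysis before touching the ramp.

The new grade also changes what you see on heating. Your present PVA lets anchoring turn from tangential toward normal about 1.5 K below clearing, giving focal conic domains. The 98% grade allows only a few, on the thin side, and 99+% stays tangential right up to clearing.

Do not expect the uniform green back within your hour. Cooling leaves an irregular fan texture that reorganizes very slowly, so keep some annealed, never-cleared shells for reference.

The evidence on survival is qualitative and covers one family of short-pitch mixtures, with repeated cycling unproven. Other liquid crystals or 1 wt% PVA may suffer less, which is why your own counts matter.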